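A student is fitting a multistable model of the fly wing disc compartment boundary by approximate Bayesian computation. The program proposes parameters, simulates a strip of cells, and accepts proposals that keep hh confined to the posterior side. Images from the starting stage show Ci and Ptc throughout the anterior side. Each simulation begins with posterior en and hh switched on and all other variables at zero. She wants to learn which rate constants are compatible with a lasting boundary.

**1. What would a quick fit get wrong?**

It could exclude workable rates and favor those that make Ci repressor quickly. Anterior cells begin without the repressor they really contain, so hh can escape repression and become self-sustaining. Acceptance then partly measures survival of an artificial start-up.

**2. How should each simulation begin?**

For every proposal, she should isolate ci, ptc and their protein forms in one cell without En or Hh. She sets their derivatives to zero and finds the root, trying several guesses and avoiding integration endpoints, which oscillations make unreliable. Anterior cells receive that solution, while posterior cells keep zeros for these species and retain their seeds. One shared background will not do, because each proposal has its own balance. Truly absent species stay at zero.

**3. How can she tell whether it mattered?**

She should run identical proposals both ways and report both acceptance rates and parameter distributions. A several-fold gap is plausible, though unestablished for this model. The solved background only approximates the tissue and also makes acceptance easier.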